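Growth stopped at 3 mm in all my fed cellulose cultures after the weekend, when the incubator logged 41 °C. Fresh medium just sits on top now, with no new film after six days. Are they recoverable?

Probably not, and I'd restart today. Komagataeibacter generally grows best at 25 to 30 °C, and many hours at 41 °C can kill it. Six days without film on fresh medium suggests that few producers survived. Even if they recovered, they would form a separate sheet above the old mat.

1. Check the incubator first. Confirm that it holds 28 to 30 °C overnight using an independent thermometer in water, and set any alarm or cutoff to about 33 °C. Meanwhile, cultures will grow more slowly at room temperature.

2. Restart from frozen stock or a culture that missed the heat. Streak on Hestrin-Schramm (HS) agar, allow three to five days, and grow several colonies in separate static starters. Use the best film former at 5 to 10% by volume.

3. If this is your only copy, try a rescue. Mince pieces of several mats aseptically into shallow fresh HS, and streak some too. Test any colonies in static broth, since survivors may not make cellulose. If there's no film after two weeks, replace the strain.

4. Run a healthy culture in the same medium batch if you can. If only that grows, the heated cultures are lost. If it also fails, remake the medium at about pH 6.

The existing mats are still usable, since 41 °C doesn't harm cellulose. Wash them in 0.1 M NaOH at 80 °C for an hour and rinse to neutral. Once you have a good producer again, freeze several vials in 20% glycerol at −80 °C.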